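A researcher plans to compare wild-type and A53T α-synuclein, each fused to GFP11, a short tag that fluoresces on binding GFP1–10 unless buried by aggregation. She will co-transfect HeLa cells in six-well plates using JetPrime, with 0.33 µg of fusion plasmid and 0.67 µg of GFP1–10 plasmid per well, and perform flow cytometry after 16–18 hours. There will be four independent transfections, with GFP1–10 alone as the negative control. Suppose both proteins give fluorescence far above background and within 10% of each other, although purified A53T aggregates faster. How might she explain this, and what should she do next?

If I imagine this comparison giving the wrong answer despite a clean negative control, I have to look at the complementation step. GFP1–10 alone shows that the signal needs the tag, but not that it tracks soluble α-synuclein.

Could the detector be running out? To hide a twofold difference, it would have to be nearly exhausted even by the less soluble variant. She supplies twice as much detector plasmid, and co-delivered plasmids largely enter the same cells. GFP1–10 folds imperfectly, so that doesn't guarantee a protein excess, but complementation is slow and nothing here points to exhaustion. I consider a hard ceiling a secondary possibility.

I also wonder about timing. Complementation is essentially irreversible, so a molecule that binds while soluble can stay fluorescent after aggregating. That would matter if much of the protein aggregated after capture, which makes me ask how much aggregates at all. Purified α-synuclein usually needs high concentrations, agitation and many hours to days to form fibrils. Here it has accumulated for less than 18 hours, unseeded, in cells with chaperones and degradation pathways. As an illustration, if 2% of wild type and 6% of A53T aggregated, that threefold difference would change the soluble signal by only about 4%.

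My likeliest reading is therefore that both proteins remain mostly soluble at this early time, which is compatible with A53T aggregating faster in vitro. I would have her confirm that by immunoblotting total, soluble and insoluble fractions, then extend to 48–72 hours with a known insoluble GFP11 fusion as a positive control. Halving the fusion plasmid, with detector and total DNA held constant, would cheaply confirm that the signal responds to dose. If differences emerge later, inducing GFP1–10 after aggregation has occurred would measure them more cleanly.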